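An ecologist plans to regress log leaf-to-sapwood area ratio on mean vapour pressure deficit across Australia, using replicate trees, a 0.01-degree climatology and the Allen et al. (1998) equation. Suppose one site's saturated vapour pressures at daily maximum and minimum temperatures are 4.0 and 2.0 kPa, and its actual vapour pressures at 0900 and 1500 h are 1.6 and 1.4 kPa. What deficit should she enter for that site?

The Allen method averages the saturated vapour pressures at the two temperature extremes, giving (4.0 + 2.0)/2 = 3.0 kPa. Actual vapour pressure averages (1.6 + 1.4)/2 = 1.5 kPa, and the deficit is the difference between these means.

Could calculating the deficit, instead of measuring it on site, distort the regression? The formula would have to introduce uneven errors comparable to the differences between sites. Humid and arid Australian sites differ severalfold in deficit, whereas reasonable formulas mostly shift values in the same direction and leave the ranking nearly intact. One standard method applied throughout is therefore unlikely to create or hide a relationship. She should enter 1.5 kPa.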